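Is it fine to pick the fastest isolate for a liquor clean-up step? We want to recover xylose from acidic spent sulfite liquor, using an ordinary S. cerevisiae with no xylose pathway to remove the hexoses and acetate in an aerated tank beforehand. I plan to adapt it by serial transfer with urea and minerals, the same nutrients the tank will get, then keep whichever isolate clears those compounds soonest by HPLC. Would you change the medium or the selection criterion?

I would keep both.

There is a similar job in which I would object. When xylose-engineered yeast is meant to ferment the whole of an acidic sulfite liquor, evolving it on urea and minerals can give tolerant, low-density cultures that remove hexoses and acetate but very little xylose. Picking the earliest starter can then waste most of the sugar. For that purpose you would evolve several lines with 10 g/L yeast extract, transfer at an OD600 near 20 or above, and find those that consume xylose back in the cheap liquor medium.

Your xylose is the product, though, and your yeast has no pathway for growing on it. Removing the other compounds and then stopping is exactly what you need, so the ordinary procedure applies.

1. Start a few independent lines in liquor dilute enough for the parent to grow, using urea and minerals at the tank's pH and temperature. Aerate well, because acetate removal requires respiration.
2. Transfer once the hexoses and acetate are gone, so that each passage covers the full task. You have no reason to chase a high cell density.
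3. Increase the liquor concentration whenever clearance time stops improving, until you reach working strength. Freeze a sample at each step.
4. Streak out every line and pick several colonies from each.
5. Inoculate them at equal density into working-strength liquor with the same nutrients, and follow the hexoses and acetate by HPLC. Rank them by the time needed to bring all of these within your specification.
6. Read xylose recovery from the same chromatograms, as you would for any product, and repeat the best few runs to check the ranking.

Stay with urea and minerals, and put the isolate that clears the liquor soonest into your tank.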